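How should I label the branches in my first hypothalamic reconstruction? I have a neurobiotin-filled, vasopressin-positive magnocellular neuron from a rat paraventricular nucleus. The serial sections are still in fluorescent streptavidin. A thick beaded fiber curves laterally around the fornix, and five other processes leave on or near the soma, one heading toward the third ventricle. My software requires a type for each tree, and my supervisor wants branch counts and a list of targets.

Most people would tag the lateral fiber as the axon and the other five as dendrites. However, these cells can have two to four axon-like processes, and your medial one could run among dendrites before descending beside the ventricle. Leave the types provisional until you have seen where each ends.

Finish fluorescence first, including vesicular glutamate transporter 2 (vGluT2) on candidate axons. Then check every origin through focus at 100×, including in adjacent sections, and sort the processes:

- Main axons arc past the fornix and turn toward the median eminence. There may be two.
- Collaterals branch from a main axon.
- Additional axon-like processes arise independently and contain vGluT2, travel far without tapering, or branch extensively into thin strings of beads.
- Short, finely beaded twigs on dendrites stay unclassified.

If label disappears at the fornix, stria medullaris or internal capsule, inspect the tract and its targets, drawing any gap as inferred. Also check the preoptic area, amygdala and lateral habenula.

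Report minimum counts per class, with and without the unclassified twigs. The evidence is sparse and mostly light microscopic, so keep the term "axon-like."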